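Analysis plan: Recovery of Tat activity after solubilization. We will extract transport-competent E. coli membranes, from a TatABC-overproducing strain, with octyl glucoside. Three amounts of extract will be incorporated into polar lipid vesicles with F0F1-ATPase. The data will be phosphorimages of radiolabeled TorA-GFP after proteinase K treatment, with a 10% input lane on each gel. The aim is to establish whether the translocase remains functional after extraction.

A hasty reading of blank lanes would conclude that octyl glucoside destroys the translocase. Functional TatABC can look dead because too little of the glycolipid MPIase accompanies it through reconstitution, however active the source membranes were.

The primary comparison will therefore use supplemented vesicles. At each extract dose, we will fuse one portion with liposomes carrying purified MPIase and dioleoylglycerol, and another with dioleoylglycerol-only liposomes. Donors will supply one fifth of total phospholipid and carry 25% of each additive, yielding 5%. Fusion will consist of three freeze-thaw-sonication cycles followed by 0.4 µm extrusion.

Percent transport will equal 10 × protected signal ÷ input-lane signal when the whole reaction is loaded. Protected signal will include both precursor and mature bands, since cleavage may fail in these vesicles.

We will accept transport only if protection requires TatABC, F0F1 and the twin arginines, and disappears with a protonophore or with detergent during digestion. Low activity, around that of inverted vesicles, is expected. The MPIase requirement rests on one laboratory's work, so our paired comparison also checks it.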